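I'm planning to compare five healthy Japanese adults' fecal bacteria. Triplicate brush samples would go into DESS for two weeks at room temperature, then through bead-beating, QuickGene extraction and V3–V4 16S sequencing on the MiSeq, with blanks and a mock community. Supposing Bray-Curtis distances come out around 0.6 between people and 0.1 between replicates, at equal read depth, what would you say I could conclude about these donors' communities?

Let's follow a bacterium off the brush. It meets oxygen briefly, then enters concentrated salt, DMSO and EDTA. In a small, dispersed sample, those reach it within roughly minutes. Water leaves the cell, growth stops, and EDTA binds the metals its nucleases need. Over the next two weeks it may die or become leaky, but we only need a roughly 460-base stretch of its DNA to survive, and DESS preserves that well.

Could it bloom or decay before the preservative arrives? That might happen inside a large lump, but a brush sample offers little shelter. For storage to explain our result, it would have to drive similar communities far apart by donor while keeping each donor's tubes together. That is implausible, and any blurring of real differences has evidently left a sixfold contrast.

Next our cell meets the beads. If it has a tough wall, it may release less DNA than its neighbours. That can shift percentages and the exact distances, but the same treatment applies to every donor and would not make identical communities look 0.6 apart. The mock community helps us see any gross bias.

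We can conclude that these five sampled stools have clearly distinct bacterial profiles, with differences between donors far exceeding the variation from brushing and processing. Roughly speaking, different donors overlap in 40% of their read composition, and replicates in 90%. That describes relative 16S abundance at the time of sampling, and does not establish stability over time, the cause of the differences or variation among Japanese adults generally.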